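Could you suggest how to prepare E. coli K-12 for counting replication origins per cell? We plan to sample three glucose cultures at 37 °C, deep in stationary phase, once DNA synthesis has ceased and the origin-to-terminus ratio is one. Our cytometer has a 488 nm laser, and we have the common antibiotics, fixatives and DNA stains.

Origin counts usually involve hours of waiting between sampling and measurement, and anything still active during a wait can change the answer. Growing cells need that time to finish their chromosomes under drugs. Chloramphenicol can let extra origins fire meanwhile, probably because transcription continues, so it gives an upper bound, and rifampicin plus cephalexin is preferred. Labs differ on this, so anyone using chloramphenicol on growing cells should compare the two.

That error needs live cells to go on initiating after you sample them. Yours will have stopped replicating, with no forks to finish, so there is no reason to incubate them at all. Chromosome number already equals origin number.

Fix them directly in cold 70% ethanol, wash, and stain the DNA as usual. Gate on single cells, assign the peaks against a standard, and report the mean chromosome number as origins per cell.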